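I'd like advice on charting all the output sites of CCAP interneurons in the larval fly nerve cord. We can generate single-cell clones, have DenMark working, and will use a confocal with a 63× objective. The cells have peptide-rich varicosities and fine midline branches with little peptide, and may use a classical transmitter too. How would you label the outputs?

You're asking for a complete inventory of something that comes in more than one form. Any tool keyed to just one will return a convincing partial list, with no sign of what it skipped. Standard repeat searches do this in large genomes: they find plenty of scattered elements while passing over long tandem arrays, which need a search of their own.

Your easy finds will be the dense-core vesicles holding peptide. Your tandem arrays are the small clear vesicles at conventional synapses. If you chose syt::GFP alone, as many would, you'd get handsome varicosities and could misfile the midline branches as purely dendritic.

That reporter probably follows the dense-core pool for the most part, and in CCAP cells a DenMark-rich branch can transmit with very little of it. Good labelling elsewhere doesn't make the negative trustworthy. Prepare separate syt::GFP and nsyb::GFP clones, stain both for peptide, and score input, synaptic output and peptide release independently. Flag regions with DenMark and nsyb::GFP but no peptide as likely mixed. Verify them by serial-section immunogold electron microscopy, and treat the synapses you identify as a minimum, since peptide labelling misses many peptide-poor profiles.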